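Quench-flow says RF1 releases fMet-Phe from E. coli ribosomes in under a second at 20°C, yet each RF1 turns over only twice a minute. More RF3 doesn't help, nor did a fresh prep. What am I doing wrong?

Probably nothing. Your quench-flow measures peptide release, whereas turnover also requires the subunits to rotate and RF1 to leave. After releasing a peptide, the ribosome appears to need a slow activation step before it can rotate, and RF3 can't speed that up. With very short peptides at 20°C it takes roughly half a minute, which matches your rate.

Its physical basis is unknown, but it is steeply temperature dependent. Repeat at 30°C and 37°C with and without RF3, including blanks without RF1 to correct for spontaneous hydrolysis. With RF3, expect a cycle of a few seconds or less.

If RF3 doesn't help even when warm, suspect the nucleotide, since RF3 needs GTP and GDP competes with it. Use 1 mM fresh GTP with matching extra magnesium, 3 mM PEP and 0.05 mg/mL pyruvate kinase, preincubated for 15 minutes at 37°C. Then, at 30°C, compare no RF3, 0.5 µM RF3 with your current nucleotide, and RF3 with the regenerated mix. A jump in the last reaction settles it.

If RF3 stimulates but the rate stays low, you may be dividing by too much RF1, since inactive or adsorbed protein makes turnover look slow and goes unnoticed with excess RF1 in the quench-flow. Measure active RF1 from the burst without RF3, and dilute it in 0.1 mg/mL BSA. Also keep termination complex in at least twentyfold excess and fit only the first 20% of release, because spent ribosomes rebind RF1.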